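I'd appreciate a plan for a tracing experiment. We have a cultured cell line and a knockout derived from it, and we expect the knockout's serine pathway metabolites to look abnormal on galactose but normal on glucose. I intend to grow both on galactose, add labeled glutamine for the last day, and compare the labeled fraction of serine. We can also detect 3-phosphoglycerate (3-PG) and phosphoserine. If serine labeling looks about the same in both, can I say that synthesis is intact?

That reading could mistake a weak measurement for a healthy pathway. Glutamine can put only limited label into 3-PG, and two barely labeled serine pools may look alike even when synthesis differs.

I would first try a short [U-¹³C₆]glucose pulse on the galactose-grown cells. A defect that disappears during growth on glucose can still show in such a pulse. That is known for NAXD-deficient HAP1 cells but not for other lines or defects, so build the following check into your first run.

1. Seed the lines so that their numbers match at harvest, and grow them in your galactose medium.
2. Leave some wells of each line unpulsed. Spike tracer into the existing medium of the others, piloting a few doses, and harvest after 10 and 30 minutes.
3. Wash with warm 100 mM HEPES for ion chromatography samples and with PBS for the rest. Extract in 4:1 methanol/water at −20 °C.
4. Use ion chromatography–MS for 3-PG and phosphoserine, and HILIC–MS for serine. Record pool sizes as well as labeling in every condition.
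5. Apply natural-abundance correction, and calculate M+3/(M+0 + M+1 + M+2 + M+3) for each compound.
6. Look at 3-PG before anything else. It needs to be well labeled, and equally so in the two lines, or a difference in serine could merely reflect a difference in its precursor. Change the dose or time if it falls short.
7. Set product labeling against the unpulsed pools. If the pool differences fade after the spike, or point the opposite way from the labeling, try a shorter pulse or return to glutamine.

If steps 6 and 7 are satisfied, proceed with the pulse, and read lower phosphoserine and serine labeling in the knockout as evidence of a block after 3-PG.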